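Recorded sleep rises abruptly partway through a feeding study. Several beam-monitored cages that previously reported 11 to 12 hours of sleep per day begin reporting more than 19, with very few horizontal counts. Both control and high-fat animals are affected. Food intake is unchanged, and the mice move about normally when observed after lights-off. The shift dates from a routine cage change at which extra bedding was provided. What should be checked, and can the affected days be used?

The extra bedding is almost certainly blocking the horizontal beams or lifting the mice above them, so missed movement is scored as sleep. Check for continuously blocked channels and compare beam height with the mouse's flank. Restore the original depth in one cage and watch whether counts follow movement. If they don't, check cage seating, alignment and cables. Once fixed, weigh out bedding and test the beams at every change.

The affected days cannot be used for sleep or activity, since rescoring cannot recover undetected movement. Exclude them from the cage change until the fix for every cage given extra bedding, including those that look plausible, and report the exclusion. Food and weight data remain usable. If that time point matters, allow a day or two to settle and record again.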